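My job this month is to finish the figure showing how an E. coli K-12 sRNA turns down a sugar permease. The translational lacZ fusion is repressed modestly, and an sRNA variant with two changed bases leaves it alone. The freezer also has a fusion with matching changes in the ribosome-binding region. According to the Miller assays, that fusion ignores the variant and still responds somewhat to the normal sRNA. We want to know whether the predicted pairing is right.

Most people would try another pair of bases in the same duplex, or give up on the site. Neither move addresses the possibility that this sRNA segment binds the mRNA twice. An untouched second site would mismatch the variant and still match the normal sRNA, which could explain both observations even if our site is real.

For now I will call the result inconclusive. I will hide the known site from the prediction program and search the full leader and first codons against the dozen or so nucleotides spanning the mutation, also checking by eye. Short matches, wobble pairs and positions away from the ribosome-binding region all count.

If I find another, I will draw its duplex and compensate the opposing bases, both alone and in the freezer construct, sparing the Shine-Dalgarno core, start codon and fold. The combined fusion will carry four changes. All four fusions get assayed with vector and with each sRNA, and repression is each fusion's vector activity over its sRNA activity. A preference that flips only in the combined fusion would implicate both sites.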